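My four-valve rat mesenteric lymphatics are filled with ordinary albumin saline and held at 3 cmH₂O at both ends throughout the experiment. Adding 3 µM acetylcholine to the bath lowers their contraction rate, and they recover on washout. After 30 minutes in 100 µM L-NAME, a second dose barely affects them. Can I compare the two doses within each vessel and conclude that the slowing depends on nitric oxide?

These responses arise when acetylcholine acts directly on endothelial receptors to release nitric oxide, which requires no imposed flow. Segment length causes trouble when a small pressure gradient is the stimulus: long vessels then rarely respond, and adding luminal arginine to help them can undermine L-NAME. You hold both ends at the same pressure, stimulate with a drug and supply no arginine, so your design is fine. Calculate each dose's percentage slowing from its preceding baseline and make the paired comparison. Loss of the response supports nitric oxide dependence.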